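Can a preparation pass its quality check and still be incomplete? Ribosomes spun through sucrose can give an excellent profile after a loosely bound small RNA has fallen away. The RNA then appears free, however often the run is repeated. Checking the durable part of an assembly says little about its fragile attachments.

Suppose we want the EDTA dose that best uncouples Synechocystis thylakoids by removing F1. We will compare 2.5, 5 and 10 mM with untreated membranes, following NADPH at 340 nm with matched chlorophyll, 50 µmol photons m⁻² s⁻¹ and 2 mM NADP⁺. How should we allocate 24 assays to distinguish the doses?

Varying an extraction's strength also varies its unintended losses, and replication cannot average those away.

| Role | Ribosomes | Thylakoids |
|---|---|---|
| Disruptive step | Lysis and spinning | EDTA treatment |
| Loose component | Small RNA | Phycobilisome antennae |
| False reassurance | Good profile | Equal chlorophyll |

Six repeats per condition would merely suggest, with more precision, that dose hardly matters.

Rising EDTA removes more antennae as well as more F1, so in weak light the benefit levels off around 35%. With antennae returned, thorough stripping gives about twice the control rate. Purify phycobilisomes beforehand, allowing for a 16-hour spin. Give every sample a saturating amount, starting from 18 µg phycocyanin per 5 µg chlorophyll, for 20 minutes in darkness, then pellet. Run four replicates of six reconstituted conditions: the three doses, untreated membranes, and untreated membranes with 2 mM ADP, with and without 5 µM FCCP. Select a dose that approaches the FCCP rate.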